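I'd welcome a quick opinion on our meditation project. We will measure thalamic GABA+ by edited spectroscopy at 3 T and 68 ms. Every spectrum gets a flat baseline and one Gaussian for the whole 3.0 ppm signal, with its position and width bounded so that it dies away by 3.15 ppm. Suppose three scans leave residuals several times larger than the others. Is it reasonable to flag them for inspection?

Yes, it is. Residual size becomes deceptive when a GABA peak can widen over the 3.2 ppm feature, making a poorer model look cleaner. Your bounds end the peak before it gets there, and one broad peak covering GABA and macromolecules is an appropriate measure of GABA+.

Because every scan gets the same model, an unusually large residual points to a bad spectrum or a missing signal. Flag those three, examine them for subtraction errors, lipid contamination and unexpected peaks, and drop any with artefacts that reprocessing cannot fix.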